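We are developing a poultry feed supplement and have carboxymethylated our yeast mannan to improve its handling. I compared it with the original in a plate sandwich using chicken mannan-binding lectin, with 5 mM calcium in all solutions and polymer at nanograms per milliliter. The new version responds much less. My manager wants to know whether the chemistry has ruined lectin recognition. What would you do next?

Declaring it ruined could blame the chemistry for a loss that partly depends on your buffer. Human mannan-binding lectin can regain some binding to oxidized mannan at 30 mM calcium and above, although 5 mM already dwarfs the carboxylates. Your pairing may differ, so check it.

Run dilution curves of both versions with 5, 30 and 100 mM calcium in every solution. After subtracting blanks, take the modified-to-original concentration ratio at a shared, unsaturated response. Give your manager the full series, and judge the persistent loss where extra calcium first stops improving that ratio.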